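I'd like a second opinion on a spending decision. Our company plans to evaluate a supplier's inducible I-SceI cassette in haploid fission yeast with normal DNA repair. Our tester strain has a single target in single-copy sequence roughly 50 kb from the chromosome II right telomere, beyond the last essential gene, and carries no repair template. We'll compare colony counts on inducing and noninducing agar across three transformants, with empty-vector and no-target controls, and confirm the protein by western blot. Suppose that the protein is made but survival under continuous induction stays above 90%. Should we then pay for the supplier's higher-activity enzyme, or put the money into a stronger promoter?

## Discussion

Both purchases assume that high survival means poor cutting, so I need to ask whether a cut here would actually kill. In a haploid without a template, a persistent break in the middle of a chromosome arm is usually lethal. Precise rejoining restores the target for another round, and mutagenic rejoining should rescue only a small minority.

This target, though, lies beyond the last essential gene. The cell can lose the whole distal fragment and live, provided it stabilizes the new end before resection destroys something essential. It could add a telomere, or recombine with another chromosome end. The target itself is single copy, but the neighboring subtelomeric region shares extensive homology with other ends, so supplying no template doesn't mean that none is available. Either route can remove the site and leave a colony immune to further cutting. I can't predict whether rescue would reach 90%, but I also can't assume it is rare at this position.

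Could the enzyme simply be weak? It could, since a western shows neither nuclear entry nor activity. Leaky expression could also have eliminated the target before plating. Three transformants guard against an odd clone, and the empty-vector and no-target controls address toxicity, but none separates uncut cells from cells that were cut and recovered. If recovery explains the result, more enzyme activity or expression would barely change the counts.

I would buy neither on that evidence, because I see a substantial risk that this strain survives efficient cutting. I would first run qPCR across the target, normalized to a distant locus, before and during induction, and check a few dozen surviving colonies for the site and distal sequence. Loss or mutation of the target would indicate that the cassette already works. Only if the site stays largely intact would an upgrade be worth considering.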